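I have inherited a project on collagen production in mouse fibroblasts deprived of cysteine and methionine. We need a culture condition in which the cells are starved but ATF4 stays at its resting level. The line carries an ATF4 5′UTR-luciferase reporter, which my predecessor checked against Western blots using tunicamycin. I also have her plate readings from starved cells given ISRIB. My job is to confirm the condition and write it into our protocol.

First I must blot endogenous ATF4 in the starved cells themselves. Under this starvation, ISRIB can bring luciferase to baseline while removing only part of the induced protein, so her tunicamycin check cannot vouch for my condition. The evidence is limited to HEK293T cells at one dose, and I will have to find out whether fibroblasts behave likewise.

I'll set up fed and starved cultures, each with vehicle or ISRIB, and harvest for luciferase and blots together. A tunicamycin pair will show whether the compound is active.

Before normalizing, I'll look at fold induction. Starvation tends to raise this reporter weakly, leaving little room to see a surviving response. Then I'll calculate (S − I)/(S − U) for each assay, with S for starved, I for starved plus ISRIB, and U for fed. If S − U is close to replicate scatter, I can't trust that fraction.

The protocol will list both values. If the band stays above the fed level, I must describe the condition as partial ATF4 suppression, whatever the luminometer says.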